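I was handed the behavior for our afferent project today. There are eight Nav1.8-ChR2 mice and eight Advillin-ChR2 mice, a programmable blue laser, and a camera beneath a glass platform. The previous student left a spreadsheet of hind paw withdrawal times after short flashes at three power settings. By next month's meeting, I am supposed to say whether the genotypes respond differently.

My first thought was to add power settings, but every flash would still jolt the afferents into firing together. Matching latencies could just reflect that shared onset. I need to vary how quickly the light arrives.

I'll mount the laser and counterbalance flashes with a linear climb from zero to maximum over 15 s, switching off when the paw lifts. Both genotypes get the same maximum, provisionally whatever makes the quicker group lift after a second or two.

What might I miss by averaging? A mouse that alternates between prompt and very late responses. So I want at least seven ramps each, two minutes or more apart, and two numbers per animal: median latency and SD divided by mean. My sample size stays eight per genotype. I'll also draw cumulative distributions for both waveforms, keeping failures as censored observations and counting them.

Before believing a late lift, I should check the footage for a paw that slipped out of the beam. I also need opsin-negative littermates for heating and a plot against trial number for drift. This approach has little replication, and desensitization could muddy it, so I won't promise a separation.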